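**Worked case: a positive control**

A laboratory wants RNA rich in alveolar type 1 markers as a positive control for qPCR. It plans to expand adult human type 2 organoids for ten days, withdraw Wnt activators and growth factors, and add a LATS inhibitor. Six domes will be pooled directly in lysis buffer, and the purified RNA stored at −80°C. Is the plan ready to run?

The recipe combines two pressures towards differentiation, and processes driven that hard sometimes return less usable material. Here the known cost is that organoids can become compact, vacuolated and difficult to dissociate alive. Anyone needing living cells should therefore add the inhibitor to complete expansion medium.

This laboratory, however, wants abundant marker transcripts from lysed organoids. That is a purpose for which withdrawal works well, and no cell has to survive harvesting.

The plan is ready. Withdraw the factors and add the inhibitor as intended, lyse the pooled domes, purify and quantify the RNA, and freeze it in single-use aliquots.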